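A strong response fades when it is combined with parts that stay still or move the other way.

A kinase may strip a subunit from many of the protein complexes it binds. If it binds only a tiny share of them, however, isolating all the complexes reveals almost no loss, because the untouched majority dominates.

A neuron may fire precisely at two opposite moments of a stimulation cycle. The standard timing score treats each spike as an arrow and averages them, so the two sets cancel and the cell appears indifferent.

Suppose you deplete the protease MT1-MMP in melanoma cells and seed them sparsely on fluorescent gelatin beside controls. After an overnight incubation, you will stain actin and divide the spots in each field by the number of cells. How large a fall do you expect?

| Case | Telling part | What obscures it |
|---|---|---|
| Kinase | Bound complexes | Unbound complexes |
| Neuron | One firing peak | The opposite peak |
| Gelatin | Distant spots | Underlying spots |

The kinase is the closer match, since nothing need cancel on gelatin. Expect an intermediate fall, which could be misread as partial dependence everywhere. Analogy cannot tell you which compartment responds. It is a particular fact that, in some melanoma cells, this depletion removes most distant spots while barely changing spots per degrading cell.

Distant degradation can thus change much more, probably because the protease travels on secreted vesicles. Separate the spots using an actin mask. Divide those inside by the number of degrading cells and those outside by cell-free area, and also score the percentage of cells with underlying spots, which this depletion can lower too. Then track both populations on the same gelatin, to check whether depleted cells simply travel less and leave fewer footprints.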